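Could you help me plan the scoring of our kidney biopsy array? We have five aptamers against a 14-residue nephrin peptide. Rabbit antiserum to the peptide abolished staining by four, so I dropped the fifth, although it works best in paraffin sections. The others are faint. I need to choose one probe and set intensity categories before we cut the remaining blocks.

Revisit the fifth before choosing, because every score depends on that probe. Your peptide can hold two epitopes, and the antiserum may cover only one.

1. Bind the antiserum's antibodies to protein A beads. Give half 3 µM peptide for an hour, leave half without, and wash three times.
2. Incubate both with 1 µM aptamer for an hour. Run a blocked aptamer separately.
3. Wash three times, elute in 0.15 M NaOH, neutralise with equimolar HCl and run replicate qPCR.
4. Divide copies with peptide by copies without. Enrichment of only the fifth supports a separate epitope.
5. Stain spare kidney with 250 nM aptamer premixed with 12.5 µM recombinant nephrin containing the peptide region. Its signal should fall, while an unrelated aptamer's should hold.
6. Confirm nephrin by aptamer pull-down from homogenate and an antibody blot.

If these agree, use the fifth and fix your categories on pilot sections before scoring blind. If they fail with working controls, optimise a blocked probe instead. Keep the blocks uncut meanwhile.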